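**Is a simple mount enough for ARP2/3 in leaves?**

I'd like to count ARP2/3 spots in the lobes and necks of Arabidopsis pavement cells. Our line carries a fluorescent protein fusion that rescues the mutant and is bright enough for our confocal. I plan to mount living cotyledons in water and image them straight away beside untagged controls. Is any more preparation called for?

**Best answer:** Most people would start with a water mount, and here that is right. Special preparation matters when you immunostain tagged ARP2/3 in these cells. Then you should expect the detergent solutions to remove it, even though it resists Triton in microsomes, and you pre-fix for 20 minutes with 400 µM MBS, a crosslinker, ahead of the aldehydes. Your cells are alive and supply their own fluorescence, so they never go through permeabilization or antibody washes. Mount the cotyledons, collect your images and count the spots.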